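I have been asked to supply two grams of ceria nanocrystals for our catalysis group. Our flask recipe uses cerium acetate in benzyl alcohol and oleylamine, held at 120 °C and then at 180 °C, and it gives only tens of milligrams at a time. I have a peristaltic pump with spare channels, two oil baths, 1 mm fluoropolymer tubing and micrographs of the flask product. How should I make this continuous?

My first thought is to pump the mixture straight through, but it would clog the hot tubing. I need water as a carrier, and I need to let it boil. The steam apparently pushes the organic droplets along while they keep reacting. A back-pressure regulator might remove that benefit, so I will start without one.

I will dissolve dried cerium acetate at 0.05 M in 7:3 benzyl alcohol and oleylamine by volume. This goes into an unheated T-fitting at 2 mL/min, with water at 1.5 mL/min. Then come 3 m at 120 °C, 3 m at 180 °C and 3 m for cooling. I will secure the outlet in a vented bottle behind the hood shield and wash the yellow solid with ethanol and cyclohexane.

I can plan on roughly a gram of powder per hour, about a fifth of it water, ligand and carbonate. The catalysis group should expect uniform single crystals of the familiar shape but about twice the diameter, which I will check by microscopy. Long-term fouling is uncharacterized, so I will compare timed fractions.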